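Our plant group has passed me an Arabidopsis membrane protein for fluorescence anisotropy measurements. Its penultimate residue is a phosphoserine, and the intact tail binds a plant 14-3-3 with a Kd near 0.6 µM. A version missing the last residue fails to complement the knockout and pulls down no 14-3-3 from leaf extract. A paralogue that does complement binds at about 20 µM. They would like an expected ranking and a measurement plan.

My first impulse is to rank the deletion last, but both of its failures required the plant to phosphorylate it. Losing the neighbouring residue could hinder the kinase, and weaker binding could expose the phosphate to phosphatases. Occupancy is roughly f × P/(Kd + P), with f the phosphorylated fraction and P the concentration of partner in excess. The leaf reports that whole product. My synthetic peptides will isolate Kd.

So I start from the parent and allow a 3- to 25-fold loss, giving about 2 to 15 µM. My expected order is parent, deletion, then paralogue, even though the paralogue works. I am borrowing that factor from a narrow set of channel tails, so only the titration will tell me whether it applies to plants.

I will hold each labelled phosphopeptide near 10 nM and vary protein from 1 nM to 100 µM, with unphosphorylated peptide as the control. After fitting signal = baseline + amplitude × P/(Kd + P), I will fill in around each midpoint. I should pilot whichever plant isoform binds the parent best, since a weak one could hide the interaction. All three tails go through the same assay so that method differences cannot reorder them.

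Phosphorylation needs its own measurements. I will compare early time points in a kinase reaction, before the slower substrate catches up. Then I will estimate f in leaves using phosphate-affinity gels, with phosphatase-treated extract and a serine-to-alanine construct as references.

I must also check for an adjacent phosphosite. If there is one, I will order singly and doubly phosphorylated versions, because a phosphate just upstream can nearly abolish binding.

If the deletion matches or beats the paralogue, I will tell the group that affinity alone cannot explain the failed complementation. We would then pursue phosphorylation and other partners, such as the COPI retrieval coat.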